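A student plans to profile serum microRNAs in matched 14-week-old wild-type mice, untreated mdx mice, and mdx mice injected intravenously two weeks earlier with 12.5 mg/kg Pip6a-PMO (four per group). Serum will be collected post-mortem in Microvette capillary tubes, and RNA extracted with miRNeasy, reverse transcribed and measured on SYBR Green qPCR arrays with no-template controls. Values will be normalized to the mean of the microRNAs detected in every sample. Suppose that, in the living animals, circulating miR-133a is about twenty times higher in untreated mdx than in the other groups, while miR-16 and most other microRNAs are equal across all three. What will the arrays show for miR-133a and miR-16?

The arrays should show miR-133a about twentyfold higher in untreated mdx mice than in either wild-type or treated mice, while miR-16 should be about equal in all three groups.

With near-doubling in each PCR cycle, a twentyfold excess brings miR-133a to threshold roughly 4.3 cycles earlier. Normalizing to the mean preserves this difference because most microRNAs are unchanged. A few elevated muscle microRNAs barely move an average taken across many assays.

Post-mortem collection raises the question of haemolysis, since red cells are rich in miR-16. To create a false group difference, however, haemolysis would have to be consistently worse in one group. All the mice are sampled in the same way, and nothing here suggests such a bias, particularly two weeks after the injection. Ordinary variation between bleeds may add some scatter to miR-16, but it would be far too small an influence on the overall mean to hide a twentyfold change in miR-133a.

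Four mice per group should reveal an effect this large, with treated animals falling close to the wild-type level.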